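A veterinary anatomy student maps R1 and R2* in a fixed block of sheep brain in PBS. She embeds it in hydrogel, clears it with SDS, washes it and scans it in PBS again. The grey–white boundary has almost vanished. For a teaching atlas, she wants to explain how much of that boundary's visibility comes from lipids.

**What would answering "nearly all" get wrong?** It would count dilution as lipid loss. Cleared tissue can triple in volume, and PBS leaves it swollen.

**What should she add?** She should equilibrate the block in 47.5% 2,2′-thiodiethanol (TDE), confirm near-original volume and rescan, because contrast may partly return. For both media, she reports 1 − C(after)/C(baseline), where C is the white-minus-grey rate.

**Is either figure the lipid share?** No. TDE alters relaxation, and clearing can remove iron. Evidence for recovery is thin, so she must measure it in sheep herself.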